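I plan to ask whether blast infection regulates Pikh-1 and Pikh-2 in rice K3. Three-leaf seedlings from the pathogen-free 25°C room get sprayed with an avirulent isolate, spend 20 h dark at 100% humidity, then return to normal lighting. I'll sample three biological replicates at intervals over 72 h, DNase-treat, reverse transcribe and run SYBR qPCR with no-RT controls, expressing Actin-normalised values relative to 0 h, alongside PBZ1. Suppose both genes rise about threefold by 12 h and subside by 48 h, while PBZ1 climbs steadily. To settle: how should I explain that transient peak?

Your signal starts as mRNA in a leaf, so consider what that leaf has experienced. At 0 h it comes from a normally lit room. By 12 h it has met the fungus, but it has also been wetted, held in darkness at saturating humidity and sampled at the opposite phase of its daily cycle. Light, humidity and the clock all affect defence transcripts, and threefold is well within their reach. Your peak falls inside the dark chamber period and fades after the plants leave it, just as a handling response would. Early fungal recognition could give the same timing.

During extraction and reverse transcription, general losses should largely cancel against Actin, while DNase and no-RT controls cover genomic DNA. However, if Actin itself falls in prolonged darkness, both genes will appear to rise together. That would need a threefold fall to explain everything, so a partial contribution is more plausible.

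Finally, dividing by 0 h folds all these influences into one number. PBZ1 is consistent with defence activation, but it also responds to other stresses and cannot tell you why different genes peaked.

You can therefore report a transient rise after the inoculation procedure, but cannot yet attribute it to blast. Repeat with seedlings sprayed with the same carrier without spores, given identical darkness and humidity, and harvested alongside infected plants at every time point. Add a second reference gene validated under those conditions. If the mock plants peak equally, the procedure or time of day explains it. Only a difference from time-matched mocks supports regulation by infection.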